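An error bar covers only the things that you allowed to vary. Take an assay in which two sets of artificial vesicles fuse and fluoresce. Replicates can agree beautifully, yet exchanging the probes between the sets changes the signal, possibly because dye moves without fusion. Repeating one arrangement could never tell you that. Now carry this into a simulation.

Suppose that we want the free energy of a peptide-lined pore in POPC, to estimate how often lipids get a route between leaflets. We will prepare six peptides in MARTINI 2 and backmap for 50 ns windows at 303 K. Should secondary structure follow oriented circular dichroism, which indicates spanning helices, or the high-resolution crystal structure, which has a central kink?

Whichever we pick goes into every window, just as one probe arrangement goes into every cuvette, so convergence cannot judge it. What happens next is particular to these models. Encoding the kink frees the backbone from helical restraints, and peptides can enter the pore as U shapes. Straightening can take microseconds, and we are offering nanoseconds. The pore can come out tens of kJ/mol too costly, and we would badly underestimate how often that route opens.

So follow the dichroism, and assign helix from end to end. With the vesicles, neither arrangement is known to be right, but here we have evidence about the membrane-bound state. You haven't forbidden bending, because the atomistic peptide is unrestrained. Laboratories don't all see the same effect, so check yours. Tally U-shaped and spanning peptides before and after backmapping, and, if time allows, calculate a separate hinged profile to see how far the answer moves.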